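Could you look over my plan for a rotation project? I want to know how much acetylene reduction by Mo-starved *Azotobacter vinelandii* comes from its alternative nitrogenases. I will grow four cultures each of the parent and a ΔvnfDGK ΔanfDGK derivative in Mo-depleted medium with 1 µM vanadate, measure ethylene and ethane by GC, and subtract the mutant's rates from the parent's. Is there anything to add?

Hold off on the subtraction. After prolonged Mo starvation with vanadate, this mutant makes about as much ethylene and ethane as its parent. It accumulates abundant NifDK while the parent has little, so a difference near zero would not mean that the parent's alternative enzymes are idle.

Test the control first. Passage both strains at least three times in depleted ammonium medium, wash, and derepress in nitrogen-free medium for 8 hours at 30°C from OD600 0.3. Compare them in 1 µM vanadate with and without 1 µM Mo, alongside cell-free blanks and a ΔnifDK culture. Make sure your GC can detect ethane at roughly 0.6% of the ethylene. With Mo, expect about eightfold more ethylene from mutant and parent, and no detectable ethane.

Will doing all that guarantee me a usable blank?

No. It tells you whether you have one, and you should expect the mutant to be active. Use it as a negative control only if it is at background in depleted medium while the parent is active. If it makes gas, drop the subtraction and report each strain's rates against the cell-free blanks.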